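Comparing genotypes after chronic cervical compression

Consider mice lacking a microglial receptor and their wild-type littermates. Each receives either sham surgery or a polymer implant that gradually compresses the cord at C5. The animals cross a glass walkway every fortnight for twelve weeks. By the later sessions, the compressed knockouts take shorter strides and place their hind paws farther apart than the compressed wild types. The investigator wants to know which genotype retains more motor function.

Footprints alone cannot decide this. A deletion may spare movement while heightening pain, and the resulting guarding makes the more capable group look weaker. Accompany every walkway session with von Frey and tail flick tests. Rank motor capacity, relative to genotype-matched shams, by endpoint swim speed, which minimizes paw loading, and accelerating rotarod latency. Withhold rotarod training until the endpoint, since it might act as rehabilitation. Worse gait combined with greater sensitivity and better performance suggests guarding. Evidence for this explanation is limited, so check whether a non-sedating analgesic improves the gait.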